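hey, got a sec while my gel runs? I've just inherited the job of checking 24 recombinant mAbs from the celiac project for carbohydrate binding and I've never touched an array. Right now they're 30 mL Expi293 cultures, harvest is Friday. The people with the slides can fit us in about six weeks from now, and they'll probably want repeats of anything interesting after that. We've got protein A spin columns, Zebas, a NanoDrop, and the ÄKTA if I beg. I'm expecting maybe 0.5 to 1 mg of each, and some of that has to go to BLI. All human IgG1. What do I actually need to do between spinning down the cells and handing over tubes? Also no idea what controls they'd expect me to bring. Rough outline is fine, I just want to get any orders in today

Purify on protein A, exchange into PBS, and freeze single-use array aliquots with trehalose, since freezing and thawing in plain PBS can create false binding.

- On Friday, spin at 4,000 g for 20 minutes and filter at 0.22 µm. Supernatants can wait the weekend at 4 °C.
- Check column capacity, and batch-bind or reload to get 30 mL through. Wash with PBS, then elute with 0.1 M glycine, pH 3, into a tenth volume of 1 M Tris, pH 8.5. Be quick, as acid also makes antibodies sticky.
- Zeba into PBS, measure A280 (1.4 is about 1 mg/mL), aim for 0.5 to 1 mg/mL and run a gel.
- Keeping BLI material separate, add one volume of 1 M trehalose to four of antibody and correct the concentration. Snap-freeze three or four 50 µg aliquots for −80 °C. Sterile storage at 4 °C also works for six weeks, so keep some unfrozen for comparison.
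- Thaw once and spin hard before handover. Save the ÄKTA for cleaning up hits to retest.

Bring an irrelevant human IgG1 purified and stored identically and, if available, a known glycan-binding human IgG. Ask the facility today about amounts, azide, trehalose (1% BSA is the alternative), and whether they supply the secondary and secondary-only control. Screening at 5 and 50 µg/mL is reasonable. Ask which spots attract damaged antibody, such as DNP-BSA or Kdo, and distrust hits confined to those, even if SEC looks clean.

Order filters, low-bind tubes, trehalose, control antibodies, and enough protein A columns and Zebas to give each clone its own, since carryover can look like shared specificity.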